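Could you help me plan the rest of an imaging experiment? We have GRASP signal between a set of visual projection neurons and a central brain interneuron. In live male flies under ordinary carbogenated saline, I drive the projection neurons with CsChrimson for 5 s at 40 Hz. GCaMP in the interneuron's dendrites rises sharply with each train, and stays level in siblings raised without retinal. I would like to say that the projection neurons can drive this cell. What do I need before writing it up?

Finish the dataset in ordinary saline and analyze it as usual. Inhibitory masking becomes a concern when an anatomically supported target stays silent, which is when picrotoxin and CGP54626 are worth adding. Your dendrites already respond to each train. Blockers are unnecessary for your claim and would introduce spontaneous activity.

Keep the stimulus fixed and collect roughly 10-20 males per group, including the siblings without retinal, all of the same mating status. Draw regions over the dendrites at the contact, and treat any axonal measurements separately.

For every trial, take F0 as mean fluorescence from 10 s to 0.2 s before the light and calculate (F − F0)/F0. Integrate from light onset through 1 s after it ends, relative to the second preceding stimulation. Average those values within each animal, then compare groups with a Mann-Whitney test, adding Holm correction if you make several comparisons.

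If the difference holds, report that activating the projection neurons excites the interneuron. Avoid calling the effect monosynaptic, since an intervening cell could contribute even where GRASP shows contact.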